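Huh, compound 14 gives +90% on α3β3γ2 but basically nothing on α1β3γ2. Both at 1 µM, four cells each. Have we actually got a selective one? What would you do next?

Quite possibly, but one concentration can't distinguish selective efficacy from a potency difference, and the α1 result needs a positive control.

1. Confirm that 1 µM diazepam potentiates the same α1 cells, since poor γ2 incorporation would mimic selectivity.
2. Match GABA at about EC10 for each subtype. The α1 receptor is more sensitive, so a shared concentration could hide potentiation.
3. Run curves from 1 nM to 10 µM on both, using five or six cells across two batches.
4. Check that 3 µM flumazenil blocks the α3 effect, and repeat the α1 curve with it. Currents falling below time-matched GABA plus flumazenil controls suggest α1 potentiation was being cancelled by inhibition elsewhere.
5. If both α1 curves are flat, see whether compound 14 reduces potentiation by 100 nM diazepam at α1. If so, it probably binds there silently and is functionally selective.

If it holds up, test α2 and α5 before calling it α3 selective.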